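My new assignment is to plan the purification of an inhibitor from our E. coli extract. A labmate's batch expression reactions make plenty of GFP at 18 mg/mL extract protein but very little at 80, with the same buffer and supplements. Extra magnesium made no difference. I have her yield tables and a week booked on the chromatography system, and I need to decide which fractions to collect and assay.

Before chasing an inhibitor, I should test the nucleoside triphosphates (NTPs). Their optimum climbs with extract concentration, so her unchanged recipe could itself explain the drop. I will run both loadings at single, double and triple strength, taking single as 1 mM each of ATP and GTP plus 0.67 mM each of CTP and UTP, and then rebalance magnesium. Extra NTPs should hurt the dilute tubes but may restore much of the dense tubes' output. That would not settle the mechanism, but I will fractionate only if a substantial, repeatable deficit remains.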